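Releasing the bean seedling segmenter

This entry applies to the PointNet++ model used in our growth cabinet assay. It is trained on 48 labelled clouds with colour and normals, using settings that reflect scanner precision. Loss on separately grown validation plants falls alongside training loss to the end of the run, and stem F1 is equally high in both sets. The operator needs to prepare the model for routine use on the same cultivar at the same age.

1. File the loss curves. Small training sets often cause overfitting, with held-out loss climbing, and that warrants trying coordinate jitter of 4-11% of plant height. Here, separate plants perform as well as training plants, so that problem is absent.
2. Keep the existing noise setting, because there is no gap for stronger jitter to close.
3. Score stem F1 once on untouched, unperturbed plants, because validation plants may have influenced earlier choices.
4. Release the model if it meets the assay's requirement, recording cultivar and age so that users know its scope.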